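A cytometrist would naturally assume that macrophages staining brightest for the fat transporter CD36 take up the most fat. Yet among chilled cells from the mouse abdomen, the dimmer subset takes up more once warm, possibly because it stores transporter inside, beyond the stain's reach.

Microscopists have a related difficulty. An internalised receptor for the cytokine IL-10 is seldom seen in compartments bearing the autophagy marker LC3, probably because its visits are brief. Slow the traffic with bafilomycin and considerable overlap appears. In both cases, a snapshot of one location may miss protein that is elsewhere at that moment.

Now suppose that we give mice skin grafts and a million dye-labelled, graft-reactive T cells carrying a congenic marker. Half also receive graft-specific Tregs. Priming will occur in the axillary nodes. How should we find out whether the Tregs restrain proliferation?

Our subjects move between compartments too, and a quick departure can pass for low activity. The node corresponds to the macrophage surface or the LC3 compartment, and emigrated responders to the protein we missed. In mouse encephalitis, specific Tregs appear to hold divided cells back, so even a day 3 node can show more responders and more dye dilution despite suppression. We should suspect that with grafts.

Fortunately, we need no drug, because we can follow the emigrants. Harvest on consecutive days, starting with 3, 4 and 5 and adjusting by a responder-only pilot, with three to five mice per group daily. Then judge suppression from absolute counts and dye profiles in node, spleen and graft together.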